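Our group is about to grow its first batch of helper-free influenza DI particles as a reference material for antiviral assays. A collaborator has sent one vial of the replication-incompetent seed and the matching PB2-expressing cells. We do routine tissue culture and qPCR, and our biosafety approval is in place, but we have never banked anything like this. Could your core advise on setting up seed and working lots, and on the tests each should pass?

Use a two-tier bank, with a master seed made from your collaborator's vial and every working lot grown directly from that master. Avoid serial passage, because DI composition can drift while titers look normal.

1. Bank the cells first. Freeze 10 to 20 early-passage vials, maintain the recommended selection, and check mycoplasma and PB2 expression.
2. Obtain the seed's sequence, titer, passage history and protocol. Reserve some original material, and pilot the collaborator's conditions in small flasks alongside tenfold steps from 0.1 to 0.0001 PFU per cell. Harvest each at its titer peak and choose by potency. The optimum may vary, but 0.01 is a reasonable start.
3. Make the master in one expansion, clarify it, and store 30 to 50 single-use aliquots at −80 °C, split between two freezers.
4. Keep inoculum per cell and harvest time fixed for working lots, scaling the seed with vessel size. Don't stretch the seed: these cells make the DI segment dispensable, so particles lacking it may accumulate when co-infection is too rare to restore it.
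5. Test a thawed aliquot of every lot for sterility, mycoplasma, titer on complementing cells, HA, and DI junction copies relative to segments 5 and 8. Sequence the master and first working lot.
6. Require no replication-competent virus after two or three blind passages on noncomplementing cells, with a positive control handled separately.
7. Release on dose-response potency against a retained reference, including UV-inactivated and mock preparations. Read out plaques on noncomplementing cells and include a low challenge multiplicity, such as 0.01, since heavy challenge can hide weak lots. Within threefold of the reference's half-maximal dose is a reasonable provisional limit.

Clarified supernatant suits most cell assays, but purify it if the mock inhibits. Reserve plenty of your first good lot as the reference, since titer alone won't reveal lost potency.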